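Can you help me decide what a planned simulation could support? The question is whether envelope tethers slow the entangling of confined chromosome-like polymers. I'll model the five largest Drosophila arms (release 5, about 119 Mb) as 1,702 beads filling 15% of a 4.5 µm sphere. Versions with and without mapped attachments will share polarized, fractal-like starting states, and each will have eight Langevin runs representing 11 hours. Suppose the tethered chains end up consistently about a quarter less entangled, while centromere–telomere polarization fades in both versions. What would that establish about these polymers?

The two versions share chains, confinement and starting states, so a difference consistent across runs is attributable to tethering. The assembly omits roughly 50 Mb of heterochromatin, which could affect the size of the effect in a real nucleus. However, both versions omit it equally at the same 15% occupancy, and your question concerns the polymers as defined, so it cannot explain their difference.

The result would establish that, under these conditions, envelope tethers slow entangling, leaving the chains about a quarter less entangled over the simulated 11 hours, while failing to prevent the loss of centromere–telomere polarization.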